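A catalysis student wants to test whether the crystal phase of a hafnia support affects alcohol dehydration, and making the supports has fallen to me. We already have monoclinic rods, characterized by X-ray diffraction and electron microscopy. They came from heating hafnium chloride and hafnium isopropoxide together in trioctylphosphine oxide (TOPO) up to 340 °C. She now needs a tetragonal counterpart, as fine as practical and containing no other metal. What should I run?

My instinct is to stop the heating earlier, but capping the temperature is the wrong fix. The gradual climb itself leads to monoclinic rods, apparently by letting them nucleate early. Solids dropped into TOPO at 340–390 °C give tetragonal dots, and the hotter end gives slightly smaller ones. I will therefore choose 390 °C.

I will seal a glovebox-mixed charge of 0.64 g HfCl4 and 0.95 g isopropoxide adduct in a transfer vessel. When 10 g of degassed TOPO has reached temperature under argon, the entire charge goes in against a counterflow, with rapid stirring. I need a shield and hood venting for the flammable, corrosive fumes. I will begin with two hours, adjust using aliquots, and wash with acetone after cooling to about 80 °C.

Diffraction will check the phase, and low-dose microscopy should show nearly round particles 3 to 4 nm across. I cannot assume the phase survives ligand stripping, so I will recheck afterward. She should also know that her two supports differ in shape and size.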